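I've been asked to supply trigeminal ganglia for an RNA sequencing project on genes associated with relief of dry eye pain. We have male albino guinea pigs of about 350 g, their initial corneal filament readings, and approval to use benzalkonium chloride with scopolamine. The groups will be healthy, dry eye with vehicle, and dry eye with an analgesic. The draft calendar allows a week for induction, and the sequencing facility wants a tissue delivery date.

The gene list will only be useful if these animals are hypersensitive when treatment starts. A week won't ensure that. Around day 10, this regimen leaves corneas swollen, sometimes ulcerated, and nearly unresponsive. Hypersensitivity emerges by day 21 despite continued exposure. If I treat early, I could end up labeling effects on wound healing as a signature of pain relief. So I'll rebuild the calendar around a day 21 baseline.

First, I'll check that every animal, including the saline controls, has a pre-induction reading, and settle monitoring and humane endpoints with our veterinarian, because some ulcers may worsen.

Induction will be 0.2% benzalkonium chloride in both eyes three times daily, with 0.5 mg scopolamine hydrobromide subcutaneously four times daily. When the numbness comes, I won't assign groups or write the animals off as denervated.

On day 21, I'll count spontaneous blinks and measure eyelid opening before touching the eyes. Then I'll shorten the Cochet-Bonnet filament from 60 mm in 5 mm steps until two of three touches produce a blink. I expect roughly 50 mm, against 25–30 mm for controls, with longer meaning more sensitive. I'll randomize once swelling and ulcers have largely resolved, staining and low tear production persist, and sensitivity exceeds control values. Animals that fall short get a welfare review and a later test.

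Treatment runs on days 22–35 with both inducing agents maintained. Before collecting tissue, I need same-day readings showing that the vehicle group is still hypersensitive, as it tends to drift toward 60 mm. I can only label the treated group "relieved" if its thresholds approach normal without the corneas worsening.

I'll promise delivery provisionally for just after day 35. The schedule rests on limited work from one laboratory and the crossover day is unknown, so my own examinations will confirm the date.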